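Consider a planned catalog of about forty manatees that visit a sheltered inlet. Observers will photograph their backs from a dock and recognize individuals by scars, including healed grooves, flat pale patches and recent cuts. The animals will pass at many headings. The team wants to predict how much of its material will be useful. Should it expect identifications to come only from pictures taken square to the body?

Each photograph records a scar under one combination of angle, distance, light and body exposure. A slanting view compresses shapes, but it need not make a mark unreadable. In Rice's whales, the depressed scars of healed cookiecutter bites can stand out obliquely and help with matching, so accepting only broadside pictures can waste evidence. Shading may reveal the relief, or the useful frames may just be closer, better lit or show more body.

For manatees, that loss is a risk to check, particularly before extending the idea to flat patches or fresh cuts. The team can find out what to expect as follows.

1. Save the first batch of photographs without screening it.
2. Pair square and oblique frames of the same scar from the same surfacing, at similar distance and focus. Treat grooves, patches and cuts separately.
3. Shuffle the frames and have two examiners, unaware of the hypothesis, score readability.
4. Seek oblique views for scar types that score higher that way. If scores are equal, simply keep those views. If they are lower, favor square views and use oblique ones to fill gaps.
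5. Grade image quality by adding focus (1 excellent, 4 moderate, 9 poor) and contrast (1 ideal, 3 reasonable, 9 poor), with 12 or more counting as poor. Record angle separately, and inspect the marks before rejecting a frame, since the grade does not measure their legibility.
6. Catalog the best readable views of both sides. Confirm matches only with two agreeing examiners and one conspicuous feature, requiring multiple marks when body scars are the only evidence.

Screening by angle at the outset would remove the very pictures needed to answer the question. The team should therefore photograph every heading at first and set its angle rule from the paired scores.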